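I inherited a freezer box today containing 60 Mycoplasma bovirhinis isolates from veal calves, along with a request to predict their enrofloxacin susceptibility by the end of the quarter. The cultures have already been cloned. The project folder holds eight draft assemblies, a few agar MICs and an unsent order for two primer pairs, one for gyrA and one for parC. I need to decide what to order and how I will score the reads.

Before ordering anything, I must look for parC′ and give it its own primers. This divergent homolog often sits alongside parC and can carry the only Ser80 substitution. With the drafted order, I could miss around half the mutants and never see a bad trace.

I'll query the assemblies with ParC in tblastn, using code 4, and keep hits near 76% identity after excluding GyrA. Eight negatives wouldn't settle it. I would then sequence a high-MIC isolate with normal or unamplifiable parC.

I want three products of 450–550 bp, covering GyrA 70–90 and positions 67–87 of each ParC, numbered as in E. coli. I'll end the primers on flanking differences and check them on a dual carrier. Every isolate gets all three reactions, with a repeat if neither homolog amplifies.

I'll score altered GyrA Ser83 plus altered Ser80 in either homolog as low susceptibility, and entirely wild-type ParC homologs as higher. Anything else gets an MIC. Since parC′ hasn't been functionally tested, I'll also plate some parC′-only mutants and supposedly susceptible isolates.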